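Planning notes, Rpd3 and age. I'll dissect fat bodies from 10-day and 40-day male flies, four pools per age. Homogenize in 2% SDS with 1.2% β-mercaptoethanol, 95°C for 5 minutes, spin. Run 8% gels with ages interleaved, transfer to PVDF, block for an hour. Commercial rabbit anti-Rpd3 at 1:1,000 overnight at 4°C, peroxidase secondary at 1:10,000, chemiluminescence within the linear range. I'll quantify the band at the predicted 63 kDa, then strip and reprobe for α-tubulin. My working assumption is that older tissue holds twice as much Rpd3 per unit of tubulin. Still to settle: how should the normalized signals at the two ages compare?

The measurement rests on one commercial rabbit antibody, and such antibodies often pick up a few other proteins in a whole-tissue lysate. What matters is whether any of that signal would fall inside the box I draw for quantification.

Bands far from 63 kDa won't. SDS, reducing agent and heat will dissociate Rpd3 from its complexes, and an 8% gel separates this size range well, so an extra band at 40 or 100 kDa contributes nothing to my number. An interfering protein would have to run within a few kilodaltons of Rpd3 and also bind enough antibody to rival the intended target. I have no reason to expect that coincidence. A faint overlapping band would do little: as a rough illustration, a constant background equal to a tenth of the young Rpd3 signal would turn a ratio of 2.0 into 2.1/1.1, or about 1.9. That shift is smaller than ordinary variation between pools, so cross-reactivity doesn't alter my prediction.

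The rest of the procedure preserves the ratio. Both ages get the same extraction, interleaving spreads uneven transfer across the groups, and exposures within the linear range keep signal proportional to protein. Any modest loss during stripping should affect both ages alike. My assumption is already expressed per unit of tubulin, which is exactly what the normalization measures.

The 40-day samples should therefore give about twice the normalized signal of the 10-day samples. I'll subtract local background, divide each Rpd3 band by the tubulin band in its lane, and scale the values so that the 10-day mean is 1. The 40-day mean should then fall near 2. I'll plot all four pools at each age and report the fold change with its confidence interval, treating each pool as one biological replicate.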